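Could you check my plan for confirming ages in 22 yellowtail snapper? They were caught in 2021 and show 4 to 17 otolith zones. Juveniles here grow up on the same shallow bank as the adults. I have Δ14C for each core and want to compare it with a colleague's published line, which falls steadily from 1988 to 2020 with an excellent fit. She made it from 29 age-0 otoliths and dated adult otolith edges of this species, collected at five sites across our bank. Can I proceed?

Yes, use her line as it stands. A borrowed reference causes trouble when it records something different from local fish, as a single coral colony can. Hers comes from known-age otoliths of your species, in the water your juveniles occupy, and covers all your birth years. You have no coral offset to measure and no need for a new series.

1. Date each core as 2021 − zone count + spawning time as a fraction of the year + half the period the core spans, in years.
2. Plot the cores against her regression and its 95% prediction intervals.
3. Square each core's residual from the line and add them up.
4. Repeat with all ages raised, and then lowered, by one, two and three years.

If the unshifted ages give the smallest sum, report that the counts are supported over the range sampled. A minimum after adding years would mean that you are undercounting. Should a neighbouring shift nearly tie, say that a one-year bias cannot be excluded.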